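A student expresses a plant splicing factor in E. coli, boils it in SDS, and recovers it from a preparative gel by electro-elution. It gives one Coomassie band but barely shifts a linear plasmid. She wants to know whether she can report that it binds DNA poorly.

**Why is that conclusion premature?**

Bacterial RNA can accompany the protein through boiling, electrophoresis and elution, unseen by Coomassie, and mask DNA binding.

**Which experiment should come next?**

Incubate one portion with RNases A and T1 and another with buffer for 30 minutes at 37°C, then titrate both against the plasmid. Include plasmid with RNase alone, since RNase A can bind DNA.

**When is a weak shift believable?**

The treated protein must be soluble and RNA-free. If it precipitates or retains RNA, try anion exchange or on-column urea washes with refolding.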